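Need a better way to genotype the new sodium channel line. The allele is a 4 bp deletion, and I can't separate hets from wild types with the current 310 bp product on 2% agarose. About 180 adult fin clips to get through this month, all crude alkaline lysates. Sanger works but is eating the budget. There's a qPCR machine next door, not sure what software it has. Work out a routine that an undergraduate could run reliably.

I'd switch to a heteroduplex assay on native polyacrylamide. Hets form mismatched duplexes that run well behind the main band, so they are easy for a beginner to score.

Design primers for a 90 to 120 bp product centred on the deletion. Use 1 µl of neutralised lysate, diluted 1:5, in a 15 µl PCR for 35 cycles. Finish with five minutes at 95°C and cool to 25°C at about 0.1°C per second. Run 5 µl on a 10 to 12% TBE gel at 150 V for about an hour, then post-stain. Precast gels spare the student from handling liquid acrylamide.

Validate on a dozen fish you've already sequenced, then include a known het, wild type and water control in every run. Keep fish in numbered tanks matching the plate positions, and sequence only ambiguous calls. If homozygotes are possible, mix each single-band product with wild-type product and reanneal, and only the mutants will gain extra bands.

Ask next door whether their machine supports high-resolution melting. If so, the same primers with an EvaGreen mix would do all 180 in two or three plates, which is better for long-term use. If you'd rather stay with agarose, check whether the deletion creates or destroys a restriction site, since you could then simply digest your existing product.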